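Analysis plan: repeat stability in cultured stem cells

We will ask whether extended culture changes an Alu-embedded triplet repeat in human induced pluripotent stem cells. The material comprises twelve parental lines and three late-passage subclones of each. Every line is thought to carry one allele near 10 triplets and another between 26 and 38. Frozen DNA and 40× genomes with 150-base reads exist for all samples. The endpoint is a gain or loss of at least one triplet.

The usual first move would be to run ExpansionHunter or HipSTR and subtract parental from subclone counts. However, few reads span longer alleles with usable Alu flanks, and such calls can conflict with long-read amplicons in over half of carriers. The rate here is unknown, but miscalls would mimic instability. The genomes will therefore supply SNP haplotypes only.

All 48 samples will undergo long-range PCR from unique flanking sequence, however convincing their existing calls, because allele loss can resemble homozygosity. We will record gel sizes and sequence purified products to approximately 3,000 repeat-spanning nanopore reads each. TRGT will use one repeat definition. We will review the reads behind every apparent change or gel conflict for stutter and preferential amplification of short alleles.

One basecalling model will be locked for the project, since switching could create shifts larger than our endpoint at any depth. Capillary fragment analysis will check a subset, including long alleles and pairs that appear to differ. Counts will be reported as exact only once that check supports them.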